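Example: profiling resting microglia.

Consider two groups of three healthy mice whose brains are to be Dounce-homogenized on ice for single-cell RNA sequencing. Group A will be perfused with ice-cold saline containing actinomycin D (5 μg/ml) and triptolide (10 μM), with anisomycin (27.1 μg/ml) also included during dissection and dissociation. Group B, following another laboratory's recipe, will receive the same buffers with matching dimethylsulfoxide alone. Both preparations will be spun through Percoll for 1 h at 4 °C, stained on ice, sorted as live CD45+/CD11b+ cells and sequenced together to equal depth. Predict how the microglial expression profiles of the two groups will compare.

Let's follow a microglial cell from group B, since it has no drugs to protect it. It is surveying a healthy brain when cold saline arrives, and within minutes it is in ice-cold buffer. The pestle then tears off its processes and surrounds it with ATP and debris. These are strong alarm signals, so we should ask whether it can answer by making Fos, Jun, Egr1, Dusp1 and Ccl3 transcripts. That takes active signalling and transcription, typically over several minutes to tens of minutes in the warm. An enzymatic digestion at 37 °C would provide exactly that opportunity, but on ice this machinery is nearly stopped.

Next our cell spends an hour in Percoll and waits through staining. That sounds long, but at 0 to 4 °C both RNA synthesis and decay remain very slow. Its real opportunities are the moments before the brain cools and any warming around sorting and capture. We would need a sustained warm spell to shift much of the population, and nothing described supplies one. With chilled collection and prompt loading, we expect at most a few responding cells.

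Now let's follow a cell from group A. Could the inhibitors create a difference themselves? Blocking transcription lets short-lived messages disappear, and anisomycin can activate p38 and JNK. However, both effects need active metabolism, so the cold suppresses them too, and any resulting transcription is blocked. The solvent is matched, and both groups lose their processes in the same way.

We therefore predict essentially the same profiles in both groups. The cells should intermingle in the same clusters, dominated by homeostatic microglia rich in P2ry12, Tmem119, Cx3cr1 and Hexb, with low immediate-early and heat-shock gene expression and few if any differentially expressed genes. Group B should show no substantial extra activated cluster, because the cold has already done the job intended for the inhibitors.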